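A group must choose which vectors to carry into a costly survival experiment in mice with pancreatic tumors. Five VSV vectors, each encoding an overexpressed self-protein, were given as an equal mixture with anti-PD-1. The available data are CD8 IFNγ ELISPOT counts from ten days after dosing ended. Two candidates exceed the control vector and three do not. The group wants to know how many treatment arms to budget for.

Start from what produces a count. Plating N CD8 cells with responding fraction f gives roughly Nf spots above background. Therefore:

Net spots per million = (stimulated − unstimulated spots) × 10^6 / N.

The fraction f depends on dose and time. Splitting total dose D five ways leaves D/5 per antigen, which can hold f below detection. An early negative would settle the matter only if f fell thereafter. Antiviral responses do fall, but responses to VSV-encoded tumor self-antigens can rise between days 10 and 30. Each negative therefore fits either an inert antigen or a useful one still below threshold, and the number of arms remains undetermined.

To distinguish them, harvest a preassigned cohort about 30 days after the last dose. Include blockade-only mice and irrelevant-vector controls matched for time, total dose, and blockade. Record deaths, because selective survival inflates averages. Retest negatives individually at D, then budget for candidates with antigen-specific responses above vector controls.

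The delay rests on limited evidence, so no multiplier converts early counts into late ones. They must be measured.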